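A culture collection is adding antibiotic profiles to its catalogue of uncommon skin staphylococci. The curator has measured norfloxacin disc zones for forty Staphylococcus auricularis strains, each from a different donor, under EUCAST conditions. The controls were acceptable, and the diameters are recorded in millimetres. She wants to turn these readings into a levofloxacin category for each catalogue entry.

Drug diffuses outward from a disc, and growth appears where its concentration becomes too low. Diameter therefore falls roughly linearly with the logarithm of the minimum inhibitory concentration (MIC):

zone ≈ U − b × n

Here U is the species' usual zone, n counts doublings of the norfloxacin MIC, and b is the millimetres lost per doubling.

A resistant strain passes the 17 mm screen whenever b × n ≤ U − 17. The larger the usual zone, the more resistance can hide.

In S. pettenkoferi, U is about 36 mm, leaving 19 mm of room. Levofloxacin-resistant strains can lose just 11–14 mm and pass at 22–25 mm. The informative quantity is thus the shortfall from U.

That evidence is limited and establishes nothing about S. auricularis, so the curator should check. She should plot her zones, locate the main cluster of large diameters, and measure levofloxacin MICs for strains between 17 mm and its lower edge, including cluster members for comparison. An MIC above 1 mg/L, confirmed by another method, means resistance under EUCAST version 15.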